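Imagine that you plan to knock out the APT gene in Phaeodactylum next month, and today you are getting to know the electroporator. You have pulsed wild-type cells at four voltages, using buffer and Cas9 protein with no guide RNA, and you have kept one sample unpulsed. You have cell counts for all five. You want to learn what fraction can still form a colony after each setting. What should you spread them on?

Use ordinary half-salinity L1 agar. The mention of APT may bring adenine to mind, because fresh knockouts selected on 10 µM 2-fluoroadenine come through much better with 5 µg/ml adenine in the plate. But look at what went into the cuvette. Without a guide, Cas9 makes no targeted knockouts, and you are simply counting wild-type survivors. Adenine inhibits those cells and could distort your answer. So plate dilutions without either compound, divide colonies by cells plated, and express each result relative to the unpulsed sample.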